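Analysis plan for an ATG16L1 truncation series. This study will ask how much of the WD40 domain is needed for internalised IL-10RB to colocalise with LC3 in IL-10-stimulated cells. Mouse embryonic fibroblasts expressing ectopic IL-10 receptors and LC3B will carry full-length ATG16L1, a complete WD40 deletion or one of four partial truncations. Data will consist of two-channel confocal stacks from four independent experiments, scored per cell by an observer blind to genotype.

The primary outcome will be named "overlap under bafilomycin". Ligand alone produces too little colocalisation for a useful comparison, whereas prior bafilomycin A1 exposure gives a substantial full-length signal that is reduced by WD40 deletion.

Every line will therefore receive the drug before IL-10. Provisional conditions are 75 nM for two hours, continued through a 30-minute stimulation at 50 ng/ml. We will tabulate the LC3-positive fraction and total number of receptor vesicles. Once the reference lines separate, truncations will be ranked by (variant − deletion)/(full-length − deletion).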